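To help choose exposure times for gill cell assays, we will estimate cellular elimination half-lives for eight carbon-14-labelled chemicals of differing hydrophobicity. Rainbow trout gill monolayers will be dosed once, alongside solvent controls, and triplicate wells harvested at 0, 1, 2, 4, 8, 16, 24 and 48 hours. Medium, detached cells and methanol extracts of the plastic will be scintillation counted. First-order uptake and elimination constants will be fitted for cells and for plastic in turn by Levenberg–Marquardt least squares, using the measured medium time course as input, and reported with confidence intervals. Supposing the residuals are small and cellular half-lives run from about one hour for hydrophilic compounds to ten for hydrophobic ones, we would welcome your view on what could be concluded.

From the cell's side, the chemical arrives once and then moves both in and out, while the outside concentration drifts as plastic takes its share. The cell never meets clean medium during incubation, but it need not: the approach to steady state carries the elimination constant. Using the measured medium curve accounts for depletion, and your sampling brackets half-lives of one to ten hours, although the fastest rest on few points.

The abrupt change comes at harvest, when a cell in rinse or detachment solution starts losing chemical. With a one-hour half-life, ten minutes costs roughly 11%, and with a ten-hour half-life about 1%. Even if trypsin speeds this up, consistent handling removes a similar fraction at each time point, lowering the uptake constant while leaving the half-life largely intact. Any carried-over medium should show as an offset at time zero.

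The cell must also be in much the same state at 48 hours as at the start. Trout gill cells in a cool, confluent monolayer divide slowly, over days, so growth should have only a modest effect even on the slowest estimate. At non-toxic doses there is little reason to expect much change, and substantial cell loss would tend to produce a late decline that the model fitted poorly. The cell might metabolise some compounds, however, and the counter cannot distinguish the products, so the constants describe total radiolabel.

With reasonably narrow confidence intervals, you can conclude that the hydrophobic chemicals exchange about ten times more slowly in this system and use that to choose exposures. At constant medium concentration, 90% of steady state takes about 3.3 half-lives, or roughly 3 hours for the fastest and 33 for the slowest. Thus 24 hours is ample for hydrophilic compounds but gives about 80% for the slowest, while 48 hours gives about 96%. Where the medium depletes, use the fitted curves directly, since cell concentrations will peak earlier.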